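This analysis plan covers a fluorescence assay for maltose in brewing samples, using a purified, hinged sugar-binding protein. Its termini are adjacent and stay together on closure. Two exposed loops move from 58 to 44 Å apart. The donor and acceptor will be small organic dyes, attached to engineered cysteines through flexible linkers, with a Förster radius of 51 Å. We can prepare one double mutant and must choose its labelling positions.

We will label the moving loops. Displacement becomes a poor guide when two whole fluorescent proteins are inserted, since their bulk can impair folding or closure, and tight tethering can let rotation drive the signal. Our labels are small, flexibly attached dyes, which largely average over orientations, so choosing by distance is appropriate. With E = 1/[1 + (r/R0)^6], the loop separations predict a rise from roughly 0.3 to 0.7. We will confirm that the labelled protein binds maltose, then calibrate the acceptor/donor ratio against standards.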